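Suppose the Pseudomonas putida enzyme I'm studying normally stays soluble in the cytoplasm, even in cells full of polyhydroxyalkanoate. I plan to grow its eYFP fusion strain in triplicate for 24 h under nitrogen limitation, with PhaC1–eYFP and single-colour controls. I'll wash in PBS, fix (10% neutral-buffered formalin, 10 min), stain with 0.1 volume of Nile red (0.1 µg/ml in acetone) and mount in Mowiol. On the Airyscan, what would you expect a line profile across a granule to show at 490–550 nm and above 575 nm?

I start with geometry. A granule is solid or semi-fluid polymer that excludes soluble protein, so the fusion should occupy the space around it. After 24 h of nitrogen limitation, that space may be a thin shell, which could resemble a granule coat at Airyscan's roughly 140 nm resolution. That matters for interpretation in the fullest cells.

Could the handling move the enzyme? PBS washing should leave it inside. Formalin crosslinks it to its neighbours, including granule proteins, but ten minutes should mostly fix it where it already is. The formalin's small methanol content and the roughly 9% acetone could disturb membranes, but are too dilute to dissolve the polymer, and the acetone arrives after fixation. Buffered Mowiol suits acid-sensitive eYFP, and any slight shrinkage shouldn't drive protein into granules.

Nile red does more than glow red, though. In nonpolar surroundings its emission shifts towards yellow, and eYFP's excitation light excites it, so some could appear below 550 nm. To reverse the profile, that tail would have to outshine the surrounding eYFP. At about 9 ng/ml, I think partial filling of the dip is likelier unless the fusion is very dim, and the Nile-red-only control at identical settings will measure it.

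So I expect a broad peak over the granule above 575 nm, and a central dip at 490–550 nm, with shoulders wherever there is cytoplasm. The dip won't reach zero. I wouldn't read those shoulders as binding: PhaC1–eYFP should form rims or foci brighter than granule-free cytoplasm, whereas this enzyme should fill that cytoplasm evenly.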